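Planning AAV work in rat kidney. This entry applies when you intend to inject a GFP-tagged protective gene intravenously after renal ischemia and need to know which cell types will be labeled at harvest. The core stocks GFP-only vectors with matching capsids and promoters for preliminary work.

1. Pilot your actual construct beside the reporter. In mice a week after stroke, intravenous PHP.eB labeling is roughly half endothelial with GFP but 1% with NeuroD1-GFP, which possibly restores vector passage across vessels. Kidney could show a similar gap.
2. Use about three ischemic rats per vector at your intended dose, route and timing, plus healthy reporter controls, since injury can change labeling.
3. Costain matched regions for GFP, cargo, CD31 and tubular markers at day 7 and harvest to identify labeled cells.
4. Plan from your construct's counts.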